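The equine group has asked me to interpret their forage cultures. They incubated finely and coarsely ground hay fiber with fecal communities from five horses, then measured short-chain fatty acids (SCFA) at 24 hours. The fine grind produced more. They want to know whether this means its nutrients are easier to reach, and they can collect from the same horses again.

SCFA totals can respond to the mere presence of particles. Inert ones can give a modest increase, larger when they are finer, even after a day in 5% glucose. My hay comparison therefore mixes nutrient access with a possible physical effect. The evidence is limited and labs disagree, so I must test this in horse communities.

I will rerun the hay alongside washed glass beads of matching sizes, at several masses from 0 to 500 mg per 2 mL. Above all, the bead tubes and their bead-free controls need the same fermentable carbon, because starving microbes would show me almost nothing. I will try 5% glucose and a level yielding about as much SCFA as hay. Everything gets 1% overnight inoculum and 24 anaerobic hours at 37°C.

Then I will fit SCFA ~ bead size + bead mass + (1 | horse) and compare the fine-minus-coarse gaps at similar surface area. Any subtraction will be rough, since hay and glass differ. Glass can also leach alkali, so I will check pH in sterile and inoculated tubes and try a second material.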